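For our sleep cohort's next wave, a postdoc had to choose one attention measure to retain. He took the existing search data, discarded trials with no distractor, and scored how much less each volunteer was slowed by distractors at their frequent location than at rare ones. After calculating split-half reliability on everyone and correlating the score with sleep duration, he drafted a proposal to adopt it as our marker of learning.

Choosing by raw correlation and whole-sample reliability is customary, but this score partly measures capture, and a few extremes can prop up its reliability. He should restore the discarded trials and calculate capture as rare-location minus no-distractor response time, using separate rare-location trials for each score. He should then correlate suppression with sleep while controlling for capture. Finally, he should identify bivariate outliers in odd versus even scores by robust distance, and repeat the reliability and correlation estimates without them. Adopt the marker only if both hold up.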